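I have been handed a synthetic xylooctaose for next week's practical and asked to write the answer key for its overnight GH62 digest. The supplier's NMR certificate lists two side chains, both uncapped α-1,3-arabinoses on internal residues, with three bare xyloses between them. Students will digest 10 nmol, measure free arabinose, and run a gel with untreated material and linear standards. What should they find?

The linkages suit GH62, but I also need to consider what sits beside each arabinose. If the very next xylose carried another arabinose or glucuronic acid, the side chain could survive a night with plenty of GH62, and I would want GH51 to remove it.

The certificate settles that. Three bare xyloses separate the only two decorations, so neither has a substituted neighbour. Neither is capped. I can make the ordinary prediction, and I have no reason to order a second enzyme.

Two arabinoses from each of 10 nmol of molecules gives 20 nmol of free arabinose. The starting band should give way to one that runs with linear xylooctaose. I will tell students to find the starting band in the untreated lane, since sugar count does not predict where a branched molecule runs.

Reports on neighbour effects are mixed, so anyone substituting a crowded compound next year should test it beside this one. For now, I will do my normal rehearsal and put complete debranching in the key.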